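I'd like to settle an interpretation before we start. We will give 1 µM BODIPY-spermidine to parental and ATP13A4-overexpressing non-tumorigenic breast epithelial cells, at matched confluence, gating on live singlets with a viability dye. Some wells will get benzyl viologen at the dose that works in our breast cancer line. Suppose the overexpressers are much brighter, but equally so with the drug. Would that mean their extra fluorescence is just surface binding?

Leaky dead cells would be most people's first suspect, but your live gate excludes them.

I would look instead at the assumption that a drug which stops uptake in one line must stop it in the next. Whole-cell inhibition tells you that something along the way is sensitive. That something may be peculiar to the cell type, leaving the same transporter free to work in a different host.

Benzyl viologen shows this pattern. It lowers native uptake in a breast cancer line rich in ATP13A4, but does not detectably lower the uptake produced by overexpression in your background. It may target an early step in entry, though that is still a hypothesis. Your imagined result is thus just what real transport would give, and calling it surface binding would write off a roughly 25-fold rise in spermidine uptake.

To tell the two apart, add cells expressing catalytically dead ATP13A4, the D486N mutant, and block with the competing substrate methylglyoxal bis(guanylhydrazone), known as MGBG. Treat all three lines with vehicle or 10 µM MGBG for 30 minutes, then label for two hours and wash. Keep to those times and watch the live fraction, since overexpression makes cells more vulnerable to MGBG. If the extra signal is transport, the mutant should lack it, and MGBG should pull the wild-type signal down while leaving the other two essentially where they were.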